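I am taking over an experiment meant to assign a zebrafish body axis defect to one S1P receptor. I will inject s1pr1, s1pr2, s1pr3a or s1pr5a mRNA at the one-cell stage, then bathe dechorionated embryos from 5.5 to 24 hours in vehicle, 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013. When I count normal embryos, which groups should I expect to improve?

Ordinarily I would predict from the mammalian labels, but those can mislead in embryos at these doses. TY52156, nominally against S1pr3, rescues only S1pr1 among these four. VPC23019 appears to rescue them all, and thinner evidence says JTE013 can fail against its own target, S1pr2. The reason is unknown, so these expectations are provisional, and I will score every pairing. Then I will compare vehicle and four doses across 1–100 µM in controls and verified knockouts. I will credit a drug's effect to a subtype only if it copies that knockout without adding anything.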